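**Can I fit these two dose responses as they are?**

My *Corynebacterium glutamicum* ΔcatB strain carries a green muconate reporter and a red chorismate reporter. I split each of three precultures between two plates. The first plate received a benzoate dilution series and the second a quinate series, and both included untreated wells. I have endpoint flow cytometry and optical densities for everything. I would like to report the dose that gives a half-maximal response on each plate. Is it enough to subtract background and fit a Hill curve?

**Best answer**

Your signals arise when cells take up a precursor, convert it into the sensed metabolite and express a fluorescent protein in response. Each curve therefore reflects transport and metabolism as well as the sensor.

That causes trouble when the same cells receive two substrates. In a ΔcatB strain without protocatechuate decarboxylase, quinate cannot become muconate and gives no muconate signal alone, yet a little of it amplifies the response to benzoate. The effect needs QsuB, which sends quinate carbon to protocatechuate. Separate curves can therefore underpredict a mixture.

Your compounds went into different plates, however, and you are asking about each plate individually. No cell received both feeds, so your usual analysis is right.

1. Gate single cells consistently, apply your normal color compensation and calculate each well's mean fluorescence. Use green for the benzoate plate and red for the quinate plate.
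2. Subtract the mean of the untreated wells from the same plate and preculture.
3. Inspect the optical densities. Benzoate above about 1 mM can depress growth and signal, so report any inhibitory doses separately and leave them out of the fit.
4. Fit y = M × cⁿ/(Kⁿ + cⁿ) for each preculture and compound. Here y is corrected fluorescence, c is the dose, M is the maximal response, n describes steepness and K is the half-maximal dose.
5. Check the residuals and confirm that the curve approaches a plateau. If it is still climbing steeply at the highest tolerated dose, say that K is poorly determined.
6. Report the mean and spread of the three K values for each compound, along with the medium and sampling time.

Describe K as an external precursor concentration for this particular strain, since a strain carrying only one reporter may respond differently. You need no additional feeding conditions.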